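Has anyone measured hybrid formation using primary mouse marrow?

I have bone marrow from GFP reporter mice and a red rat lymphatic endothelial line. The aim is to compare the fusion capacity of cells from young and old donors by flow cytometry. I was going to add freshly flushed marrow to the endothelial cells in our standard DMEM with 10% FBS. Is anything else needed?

Yes, you need to take the serum away once the co-culture has attached. Otherwise both age groups will probably sit near background and look alike. Fresh marrow also fuses poorly, so differentiate it first.

Give the marrow CSF-1 for three days, followed by CSF-1 plus IL-4 or IL-10 for another three, each at 10 ng/mL. Combine it 1:1 with endothelial cells in 10% FBS for one night. Then rinse the wells three times using DPBS without calcium or magnesium, and add low-glucose DMEM supplemented with 1% fatty-acid-free, low-endotoxin albumin (BSA). Leave out serum and endothelial growth factors for the next five days.

Among live single cells, score the percentage of red cells that are also green. Something around a tenth is a reasonable expectation, though the evidence rests on one rat line, so pilot yours alongside serum-fed wells.

Age could affect engulfment too. Check survival in starved monocultures, measure background by mixing them at harvest, and verify multinucleated cells with intact nuclei and evenly shared colors. Your result will describe capacity under stress, which does not give a rate in tissue.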